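Paired dyes are supposed to reveal whether fluid and membrane travel together into an algal cell. After a brief pulse, many vesicles hold just one colour, probably because the wall delays the dyes unequally. Loading on ice pauses uptake while both seep through.

Spectroscopists use a dissolved radical to boost magnetic resonance signals from fungal walls. Soaking can achieve nothing, whereas grinding works, probably by bringing the radical close to the packed polymers. Both results seem to hinge on delivery.

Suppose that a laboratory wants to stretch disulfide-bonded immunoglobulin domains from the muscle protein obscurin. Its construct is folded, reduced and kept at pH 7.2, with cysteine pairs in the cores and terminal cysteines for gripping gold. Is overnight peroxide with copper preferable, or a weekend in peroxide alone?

Once more, something dissolved must cross a dense layer, and a target that receives little will look unresponsive. Here the fold is the wall and peroxide the visitor, so perfectly good pairs might be judged unable to bond. In the related protein titin, buried pairs can remain mostly reduced after days in 0.3% peroxide, probably for this reason.

Patience therefore helps less than in algae, and grinding is no option. What works in titin is including 1 mM copper chloride, which converts most pairs overnight. Try that first, without chelators or reductants, at room temperature if cold fails. Follow with the reductant TCEP, at 20 mM for 30–60 minutes on ice, to free the gripping thiols while sparing buried bonds. Obscurin may differ, so repurify it, check its mass for damage, and look for shorter unfolding steps than untreated protein gives.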